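A fly physiologist would naturally assume that blocking fat export from the larval gut for longer traps more fat. Yet when the trafficking protein dynamin is inhibited, droplets abound at six hours and are depleted by the next day, possibly because uptake also stops.

Toxicologists can be similarly misled. After a single dose, mice may show blood markers of heart damage while looking well, then normal values once ill, probably because leakage has waned and the markers have cleared. Both late samples conceal a real abnormality.

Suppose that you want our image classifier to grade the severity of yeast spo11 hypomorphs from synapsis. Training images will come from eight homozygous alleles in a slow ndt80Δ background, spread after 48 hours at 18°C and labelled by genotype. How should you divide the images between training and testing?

Before dividing them, consider that all come from one distant endpoint, when the abnormality may have faded. Poor synapsis is your equivalent of the droplets or markers. During long arrest, probably through additional breaks, some severe alleles progress from rare partial complexes to some synapsis in almost all nuclei, whereas others scarcely respond. No split can stop the classifier learning a distorted order.

Collect the images from NDT80 strains, each harvested at its prophase peak, found by a pilot around 30 hours. Add a Red1 channel to match stages, and image at least 100 Red1-positive nuclei per sample. Then reserve whole independent cultures for testing.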